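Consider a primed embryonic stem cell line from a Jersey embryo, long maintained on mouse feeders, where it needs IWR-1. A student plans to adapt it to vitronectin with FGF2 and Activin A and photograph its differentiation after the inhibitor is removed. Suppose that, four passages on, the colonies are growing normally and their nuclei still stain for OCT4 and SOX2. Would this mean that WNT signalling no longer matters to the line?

A quick "yes" would confuse doing without an inhibitor with being unable to respond to its pathway. The right test follows from how the staining comes about.

1. WNT-driven marker loss requires both responsive cells and enough unopposed signal.
2. Retained markers could therefore reflect either unresponsive cells or too little signal. Withdrawal alone cannot separate these.
3. Mouse feeders probably supply a WNT signal that IWR-1 counters, though the new substrate, Activin A or adaptation could also explain why the need disappears.
4. To test responsiveness, the student must activate the pathway deliberately and then block it.

This gives four cultures: no addition, 2.5 µM IWR-1, 3 µM CHIR99021, and both compounds. Compare their growth, OCT4 and SOX2 over four to five passages. Expect marker loss only with CHIR99021 alone, which shows that the cells still respond and IWR-1 still protects them.

Since findings vary from lab to lab, the student should run all four on the Jersey line. If plain withdrawal lowers growth or either marker, IWR-1 stays. Otherwise, it can be omitted for that period.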